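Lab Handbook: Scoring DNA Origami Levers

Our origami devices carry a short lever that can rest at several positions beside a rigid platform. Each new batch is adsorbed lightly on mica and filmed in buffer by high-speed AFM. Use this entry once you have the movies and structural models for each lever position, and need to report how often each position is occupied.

1. Simulate clean images and line-by-line partners, jittering the initial pose afresh every line. Devices move during scanning, and their jagged outlines can mislead static matching even with a known tip and limited tilt.
2. Cover your roughest frames, because underestimating jitter costs accuracy.
3. Train a classifier and denoiser on these pairs so that they learn to disregard jaggedness.
4. Assign lever position first, then orient only that model against the denoised image, so orientation fitting cannot change the label.
5. Check held-out simulations and locked-lever controls, because this application is unproven.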